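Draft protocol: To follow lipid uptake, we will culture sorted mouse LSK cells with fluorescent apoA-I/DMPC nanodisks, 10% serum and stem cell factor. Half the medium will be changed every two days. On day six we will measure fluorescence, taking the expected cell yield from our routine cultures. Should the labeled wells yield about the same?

Comments: The tracer arrives in a particle that routine cultures never see. Material can act just by being present, whatever job it was assigned. In one test-tube enzyme system, a ubiquitin-carrying protein promotes tagging even when unable to carry ubiquitin, by unknown means. Here, growth due to the disk could be blamed on the dye, and extra divisions could dilute the signal, understating uptake.

Expect more cells. Although HDL curbs LDL-driven proliferation, empty disks can raise both total and absolute LSK counts, with no detectable β-catenin stabilization.

1. Run buffer and unlabeled-disk wells, matching disk lipid, apoA-I and feeding.
2. Count viable cells and multiply by the LSK fraction.
3. Report fluorescence per cell within each gate, adding an early time point.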